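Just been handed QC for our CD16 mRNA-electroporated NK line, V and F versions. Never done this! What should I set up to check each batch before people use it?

I'd release each batch on viability, CD16 expression and a short functional test. Because mRNA expression is transient, start with one time course per version, at about 4, 8, 24, 48 and 72 hours, to fix when you test and when people can use the cells.

For each batch, run mock-electroporated cells alongside and check the following.

1. Record viability and recovery. At least 70 to 80% viable is a reasonable starting limit.
2. Stain about 200,000 cells with a viability dye, CD56 and titrated anti-CD16 clone 3G8 for 20 to 30 minutes at 4°C. Record percent positive and median fluorescence, aiming initially for at least 70 to 80% positive. V and F should be roughly as bright (3G8 binds V somewhat better), or expression differences will masquerade as affinity differences.
3. Confirm the version by tracing it to a sequence-verified mRNA lot, and sequence cDNA if you suspect a swap. The V-selective clone MEM154 can stain V transfectants so weakly that they look like F, probably because they carry less CD16 than primary NK cells. Use it as a swap check, in a separate tube, only if verified V and F batches with similar 3G8 signals separate reproducibly.
4. Measure ADCC, for example against Raji cells with 1 µg/mL rituximab for four hours at effector-to-target ratios of 1:1, 5:1 and 10:1. Include no-antibody wells, since NK lines can kill targets directly. CD107a staining is a convenient alternative, although it measures degranulation rather than killing.

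When qualifying a new mRNA lot, check its sequence and integrity and run a full antibody titration. V often responds at lower concentrations than F, but this depends on the target, so it can't confirm the version. Test the parent culture monthly for mycoplasma, authenticate the bank by STR profiling, and limit passage number.

Keep a batch sheet with the mRNA lot and dose, pulse settings, passage and hours since electroporation. After five to ten good batches, replace the provisional limits with ones from your own data.

Freeze plenty of aliquots of a good V and F batch as references, and always thaw and rest them the same way. If people receive frozen cells, do your QC on a thawed vial, since CD16 can drop with freezing.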